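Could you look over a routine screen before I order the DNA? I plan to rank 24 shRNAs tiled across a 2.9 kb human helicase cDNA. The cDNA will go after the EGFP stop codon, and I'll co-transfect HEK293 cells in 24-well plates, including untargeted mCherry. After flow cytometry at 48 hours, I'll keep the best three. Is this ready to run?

You are applying one measuring arrangement to candidates that sit differently within it. Identical treatment can still be unfair when geometry enters the score. In dopamine transporter scans, scaling brains to a template leaves small-headed people with an oversized striatum. Averaging a fixed number of its brightest voxels then samples only the core, and their binding reads high.

Your counterpart to head size is each site's distance from EGFP. A 2.9 kb insert can understate knockdown, and the farther sites tend to look weaker. Your best three might just be the best placed, so I would change the order.

Ask for native fragments of about 400–650 bp, overlapping so that neighbours share a target where possible, with a few dozen bases flanking each site. Put each in the sense orientation directly after the stop codon. Test hairpins on their matching fragments, giving every fragment empty-vector and non-targeting controls. Favour knockdown above about 75% with mCherry unchanged, and confirm your three against the native transcript.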